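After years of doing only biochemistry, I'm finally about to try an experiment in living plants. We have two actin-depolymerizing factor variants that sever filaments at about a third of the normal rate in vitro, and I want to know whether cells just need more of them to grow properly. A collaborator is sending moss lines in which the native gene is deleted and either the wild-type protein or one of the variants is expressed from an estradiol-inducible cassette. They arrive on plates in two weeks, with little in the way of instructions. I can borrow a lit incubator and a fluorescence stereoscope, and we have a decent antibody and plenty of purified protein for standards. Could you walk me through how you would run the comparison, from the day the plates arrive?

I'd titrate estradiol and plot growth against measured protein, since equal doses won't give equal expression across lines.

On arrival, check for contamination and ask about medium and maintenance estradiol, because ADF is essential for moss viability. Request the wild-type parent and two independent lines per construct. Reserve backups, then grow on cellophane over BCDAT agar at 25 °C with maintenance hormone, blending and replating aseptically each week for two or three rounds.

Pilot a washout, blotting to see when ADF bottoms out. Then plate small, equal pieces of depleted tissue on 0, 0.02, 0.07, 0.2, 0.4, 0.6, 1, 3, 10, 100 and 1,000 nM with matched solvent. Some lines go from mutant to nearly normal below 1 nM, so wide spacing there could hide a threefold difference, while others need 1,000 nM for full induction. Image chlorophyll fluorescence on days zero and seven, measuring area and solidity for about 30 plants per condition in three independent experiments. Refine the doses in twofold steps around each line's growth transition.

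Harvest parallel plates for blots with equal total protein. Use standards of each purified variant, because the antibody may recognize them differently.

If the variants reach full growth at higher protein levels, perhaps threefold, quantity compensates. If growth plateaus while protein keeps rising, more isn't enough. If protein plateaus too, even at 1,000 nM, you need a stronger line before concluding anything. Excess ADF can itself impair growth, so compare whole curves.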